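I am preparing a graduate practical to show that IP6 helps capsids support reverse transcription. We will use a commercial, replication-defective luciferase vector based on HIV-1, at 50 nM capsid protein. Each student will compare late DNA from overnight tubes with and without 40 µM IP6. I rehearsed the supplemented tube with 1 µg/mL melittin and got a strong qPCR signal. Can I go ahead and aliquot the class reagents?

Rehearse both tubes first, because your students could get two nearly identical signals. At your particle concentration, melittin below about 2.5 µg/mL can permit late synthesis without added IP6, possibly by leaving protective membrane around the core. This boundary is not well established, so locate it for your vector.

Prepare the pair at 10 µg/mL, with further pairs at 1, 2.5, 5 and 20. Plot late copies with IP6 divided by copies without it against dose. Aliquot for a dose on the high plateau where the IP6 tube still yields plenty of DNA.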